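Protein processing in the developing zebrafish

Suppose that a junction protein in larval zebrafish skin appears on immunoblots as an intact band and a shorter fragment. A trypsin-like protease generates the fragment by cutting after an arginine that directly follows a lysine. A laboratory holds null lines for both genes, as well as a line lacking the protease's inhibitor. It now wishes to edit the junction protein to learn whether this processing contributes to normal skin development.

Most people would first replace both basic residues with alanine, so that the enzyme cannot move next door. That precaution may block little extra cleavage and can cripple the protein. Damaged skin would then be wrongly taken as proof that processing is essential.

Begin instead by converting just the arginine preceding the cut (P1) to glutamine, an uncharged residue of similar size. Cross the allele into the inhibitor-deficient line and compare cleaved-to-intact band ratios with those of unedited, inhibitor-deficient siblings. Alter the lysine only if considerable cutting remains.

Next, raise homozygotes with normal inhibitor beside wild types and both null lines. Record survival, skin histology and dye penetration. Do this even if abundance, junctional staining and dimerization look perfect, since a badly impaired protein can pass all three tests. Larvae resembling the protease null suggest a requirement for processing. Larvae resembling the substrate null may simply lack a working protein. If the two nulls look alike, this comparison cannot separate the explanations.

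The design derives from a single mouse protein, so regard it as provisional in fish.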